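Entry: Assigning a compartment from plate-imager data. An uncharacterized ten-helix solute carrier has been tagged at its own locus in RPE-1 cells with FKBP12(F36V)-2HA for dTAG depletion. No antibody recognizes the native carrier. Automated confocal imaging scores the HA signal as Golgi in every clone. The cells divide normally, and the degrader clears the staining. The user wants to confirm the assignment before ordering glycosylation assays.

Possible fault: The degron adds about 12 kDa and may stall most of the carrier on its way elsewhere. A small delivered pool can sustain growth, and clearance by degrader only confirms whose signal it is. Further clones will repeat any misplacement.

Remedy:

1. Make a second knock-in carrying only 2HA, with the same parental cells, guide, homology arms, linker and untranslated region. Assign the compartment from this line, using markers across the cell cycle.
2. Image both lines untreated on one plate, including endoplasmic reticulum and Golgi markers. Per cell, divide background-subtracted HA signal in each marker mask by total HA signal. Add long exposures for faint pools.
3. Blot both for altered processing, allowing for tag mass.
4. If the lines differ more than sister clones do, provisionally trust 2HA and check another tag position.

The dTAG line remains useful for depletion if it behaves normally untreated, degrades efficiently and is rescued by degron-free carrier. Confirm phenotypes by independent knockdown. How often mammalian proteins are misplaced this way is unknown, so let your comparison decide.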